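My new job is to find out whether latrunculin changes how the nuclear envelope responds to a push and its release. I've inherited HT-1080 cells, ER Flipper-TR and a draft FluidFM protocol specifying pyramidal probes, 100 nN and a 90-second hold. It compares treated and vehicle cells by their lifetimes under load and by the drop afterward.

I can't assume there will be a drop. At this force, backing a pyramid out probably delivers another stress, so I expect envelope and ER lifetimes to climb further. Membrane dragging might explain that, but it is untested.

My biggest decision is the probe. A pyramid spreads more tension into the ER and could hide a real actin effect. I'll get sharpened cylinders with a 1 µm opening and 50° bevel for more local loading without the second climb. Any pyramids I keep must have similar stiffness.

I'll approach at 1 µm/s, keep the 90-second hold and always retract at one speed. Thirty-second frames will cover baseline, the hold, the moment after release and five minutes later.

For envelope, ER and contact site, I want the long lifetime from a two-exponential reconvolution, with the short one fixed per frame. I'll compare drug with vehicle on two per-cell numbers: held minus baseline, and first released minus last held.

I also need untouched cells for drift and extended holds for creep. This behavior may not carry over to my line, so a pilot comes first.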